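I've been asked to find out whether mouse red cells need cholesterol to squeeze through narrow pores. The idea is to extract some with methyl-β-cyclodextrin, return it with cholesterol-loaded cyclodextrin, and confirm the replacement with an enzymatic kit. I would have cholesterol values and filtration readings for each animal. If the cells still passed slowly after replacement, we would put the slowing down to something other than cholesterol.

That last inference needs more than the kit can give me. In human red cells, add-back can bring cholesterol fully back to normal while the cholesterol-enriched domains at the rim remain absent and the cells filter about as badly as depleted ones. I don't know whether mouse cells do the same, but I could end up dismissing cholesterol without ever having restored its distribution.

I'll divide fresh blood from each mouse four ways: untreated, depleted, repleted, and exposed to a cyclodextrin–cholesterol mixture that leaves content unchanged. What matters most is that every tube gets both the cholesterol assay and the filtration test. A rescue means both readings are back at that animal's untreated level.

If the mixture control filters badly, I'll sort out the reagent or my handling first. If it behaves normally and both readings recover in the repleted cells, I'll accept the rescue. If only content recovers, I'll report exactly that, leave cholesterol's role open, and try another add-back dose or duration, imaging live cells to see whether rim domains change along with filtration.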